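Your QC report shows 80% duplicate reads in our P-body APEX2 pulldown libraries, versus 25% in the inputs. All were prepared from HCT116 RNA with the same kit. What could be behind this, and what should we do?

The likeliest cause is low library complexity: P-body pulldowns yield little RNA, so PCR repeatedly copies a small pool of molecules. Your inputs argue against a general kit problem. Compare starting amounts and cycle numbers first, since unmeasurable RNA or several extra cycles would support this.

Two other causes are worth checking. A few abundant or strongly enriched transcripts, including residual rRNA, may dominate the pulldowns and produce identical reads from independent molecules. The pulldowns may also have been sequenced more deeply, which raises duplication by itself.

To separate these, downsample all libraries to equal depth, check the share of reads in rRNA and the top 50 genes, and plot duplication against expression with dupRadar. High duplication even in weakly expressed genes means too few starting molecules. Duplication confined to abundant genes is largely harmless, although heavy rRNA carryover calls for better depletion. If downsampling closes the gap, depth was responsible.

If complexity is low, more sequencing won't help. Repeat with three to five times more total RNA, scaling the beads to match and eluting the final cleanup in a small volume. Use a low-input kit with UMIs for both pulldowns and inputs, and set the cycle number by qPCR. Before scaling up, confirm labeling by streptavidin staining with DDX6 or EDC4 as a marker, and check that recovery clearly exceeds a no-peroxide control. If it doesn't, check construct expression and use fresh peroxide and probe.

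The customary 0.5 mM probe also limits RNA yield, so if you used that, try 5 mM biotin-aniline. Avoid 5 mM biotin-phenol, which captures more off-target RNA. The gain in HCT116 P-bodies is uncertain, so compare with your current conditions by RT-qPCR, and switch if recovery of known P-body RNAs rises while their enrichment over a nuclear RNA such as NEAT1 holds.

The current data may still support your strongest hits if replicates agree and known P-body RNAs are enriched, ideally relative to a cytosolic APEX2 control. Without UMIs, keep duplicates in the main analysis, because removing them by position undercounts abundant RNAs. Filter out genes supported by only a few distinct fragments, and confirm key candidates by smFISH.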